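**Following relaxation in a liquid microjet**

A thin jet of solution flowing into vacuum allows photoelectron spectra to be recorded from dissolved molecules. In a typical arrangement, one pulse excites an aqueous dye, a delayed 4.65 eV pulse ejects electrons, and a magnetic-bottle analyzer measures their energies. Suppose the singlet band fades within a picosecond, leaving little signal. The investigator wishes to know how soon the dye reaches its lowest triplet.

The fading band dates departure from the singlet, but arrival may come much later. Because ionization favors removing the promoted electron without moving the hole, an intermediate with a deep hole connects to a highly excited ionized state. If that lies beyond the probe's reach, the intermediate is nearly silent throughout its life.

Therefore, assign a configuration to every state, taking special care over triplets with no low-lying singlet partner. Remove the promoted electron and calculate

electron kinetic energy ≈ 4.65 eV − [E(resulting ionized state) − E(excited state)].

Use the excited state's geometry for both terms, and include solvation. Values around or below zero call for an extreme-ultraviolet probe, since closer delay spacing supplies no extra energy.

This estimate identifies only a risk. Test it by transient absorption on the same solution with the same pump, sampling well across several picoseconds. Matching decay and growth support an intermediate, provided calculated spectra and a second solvent argue against cooling. If every channel is comfortably accessible, consider fast decay or spectral overlap.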